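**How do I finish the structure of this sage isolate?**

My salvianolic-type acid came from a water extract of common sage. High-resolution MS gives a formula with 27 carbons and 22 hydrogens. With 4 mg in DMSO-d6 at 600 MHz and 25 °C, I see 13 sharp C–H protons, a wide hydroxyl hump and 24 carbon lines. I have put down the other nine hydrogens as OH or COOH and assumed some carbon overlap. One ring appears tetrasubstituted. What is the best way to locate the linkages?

**Best answer**

Read your count as "at least 13". In DMSO-d6, compounds of this class can have aromatic and oxymethine signals so broad that they are invisible among the sharp ones. A 1,2,4-trisubstituted ring then looks tetrasubstituted if its isolated proton is affected. Your three unseen carbons could be broadened too, so room-temperature HSQC cannot settle the matter.

1. Work out missing H = formula H − observed C–H − exchangeable H. For you, that is nine minus the exchangeable hydrogens you can actually justify. Calling all nine exchangeable merely forces the answer to zero.

2. Reintegrate against a sharp one-proton peak and pair up the couplings. An aromatic doublet of doublets near 8 and 2 Hz needs a meta partner, visible or not.

3. Add a few microlitres of D2O to that same tube and rerun the proton spectrum. This step matters most. The OH and COOH signals will go, but you are looking for peaks that arrive. Expand the aromatic and oxymethine regions, overlay the original trace and include any emerging broad singlets in a fresh count.

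4. If you still lack carbons or correlations, run HSQC and HMBC at roughly 328 K. Read the absent carbon shifts off the cross-peaks.

5. If the broadening survives, try methanol-d4 or acetone-d6, and use whichever conditions reveal the most.

6. Now assign the rings and connect them through HMBC. Where nothing correlates across an ether, look for a NOESY contact between the oxymethine proton and a ring proton. Recovered signals may be the ones that locate your linkage.

You are finished when all couplings are paired and all atoms are accounted for. This behaviour is documented in very few compounds, and intermediate-rate exchange is only a plausible explanation. Adjust the water and temperature as needed, and let your formula tell you how many signals to seek.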